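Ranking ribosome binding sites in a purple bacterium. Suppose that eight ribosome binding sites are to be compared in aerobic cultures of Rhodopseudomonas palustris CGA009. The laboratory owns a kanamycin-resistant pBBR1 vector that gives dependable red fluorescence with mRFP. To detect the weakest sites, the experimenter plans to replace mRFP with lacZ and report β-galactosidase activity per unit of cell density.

Activity per cell reflects gene dosage as well as translation, so selection must be settled first. In this strain, begin with gentamicin at 300 µg/mL. The dependable red signal is a poor guide: both markers maintain pBBR1-mRFP, yet kanamycin can leave less than one plasmid per chromosome when the cargo is lacZ or the origin is RSF1010. Such cultures still grow and make reporter.

Build one complete lacZ construct before the other seven. Extract total DNA at mid-exponential phase and quantify the marker and the single-copy gene dxs by qPCR, using standard curves of 90–110% efficiency.

Copy number = marker copies ÷ dxs copies.

A value below one indicates poor maintenance and calls for a different marker before a higher dose.

Also expose wild type to each antibiotic under assay conditions, record when growth stops, and plate without drug for ten days. Prefer rapid arrest without survivors. Kanamycin's weaker killing may explain its failures, although this is unproven and the evidence rests on few replicates. It remains acceptable for constructs that pass these checks.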